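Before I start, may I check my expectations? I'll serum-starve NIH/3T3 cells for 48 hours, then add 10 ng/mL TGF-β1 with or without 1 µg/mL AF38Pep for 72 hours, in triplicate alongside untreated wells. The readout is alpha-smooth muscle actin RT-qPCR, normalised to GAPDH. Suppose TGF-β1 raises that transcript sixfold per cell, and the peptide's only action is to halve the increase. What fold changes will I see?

You should see about 6-fold with TGF-β1 alone and about 3.5-fold with the peptide added, relative to untreated wells at 1. The increase is five units above baseline, so halving it leaves 1 + 2.5. With efficient amplification, those are normalised shifts of roughly 2.6 and 1.8 cycles.

Could the peptide lower the signal just by killing cells or slowing their growth? That would require an extra action, which your supposition excludes. Besides, having fewer cells reduces actin and GAPDH transcripts together, so cell number cancels in the ratio. The peptide wells should therefore read about 58% of the TGF-β1 wells, a gap of around 0.8 cycles that careful triplicates can resolve.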